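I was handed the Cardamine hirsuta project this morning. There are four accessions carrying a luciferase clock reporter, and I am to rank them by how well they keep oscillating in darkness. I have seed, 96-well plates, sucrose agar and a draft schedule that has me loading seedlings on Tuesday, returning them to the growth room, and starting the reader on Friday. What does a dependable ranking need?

I should move loading to late on Friday and record from that dusk, with all four accessions already entrained on their growth plates. Three days of settling sounds helpful, but in Arabidopsis those extra light/dark cycles can flatten the subsequent rhythm, push peaks about three hours later and leave around a quarter of traces unfittable. If Cardamine behaves similarly, I might end up ranking tolerance of the wait. For repeat runs, I will stagger sowing so that the stay is always equal.

I cannot assume the species respond alike, since even the Arabidopsis evidence comes from one laboratory. I will check with seedlings given zero to three cycles in wells, all equally old when recording starts.

My scoring also needs care, because an accession could look excellent once its worst seedlings drop out. I will fit one common window of at least three cycles and list each accession's failure percentage. Then I will rank by relative amplitude error (RAE), calculated as (sum of fitted RAEs + number of failures) / all seedlings. The lowest score marks the strongest rhythm.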